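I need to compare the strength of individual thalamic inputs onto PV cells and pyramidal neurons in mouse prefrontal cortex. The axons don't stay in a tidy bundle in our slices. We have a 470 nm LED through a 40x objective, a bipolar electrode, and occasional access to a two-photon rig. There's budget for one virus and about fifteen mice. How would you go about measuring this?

I'd use optogenetic stimulation with a small spot to measure single-axon EPSCs in neighboring PV and pyramidal cells. This works with scattered axons, whereas your electrode would also recruit nonthalamic fibers.

Use PV-Cre;Ai14 mice to identify PV cells, saving your virus for AAV-hSyn-ChR2(H134R)-EYFP. Inject about 100 nL into mediodorsal thalamus and wait four weeks. Spend three mice finding a dilution that gives sparse labeling.

- Record pairs in the same layer at -70 mV with a cesium internal, keeping access below 20 megohms.
- Close the field stop and give 1 ms pulses every 10 seconds. Don't stop at 50% failures, since weakly lit terminals can give late, jittery, miniature-sized responses that understate strength. This may not hold at your synapse, so check amplitude and latency against power at each spot.
- Collect 50 to 100 trials at the lowest power where success amplitude and failure rate plateau and latency is short and fixed. A further step suggests a second axon. Check isolation by moving the spot off the site, which should abolish the response.
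- Compare success amplitudes, with mouse as a random effect, and sample several spots per cell, since the first axon recruited may be atypical.

Afterward, confirm that responses are monosynaptic in 1 µM TTX plus 100 µM 4-AP. Don't measure strength in these drugs, because they alter release.

If single axons won't separate, replace calcium with 2 to 4 mM strontium and measure asynchronous events. That gives strength per release site, though it misses differences in contacts per axon. Two-photon time is only worthwhile if you also need synapse locations.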